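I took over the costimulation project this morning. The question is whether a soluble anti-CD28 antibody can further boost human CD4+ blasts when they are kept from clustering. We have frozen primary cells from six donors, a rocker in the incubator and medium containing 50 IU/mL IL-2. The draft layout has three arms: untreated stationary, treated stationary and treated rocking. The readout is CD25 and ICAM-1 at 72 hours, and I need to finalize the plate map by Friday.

What will I compare the treated rocking wells with? The draft only offers stationary cells, and that worries me. Gentle motion can bring both markers down on cells that are already activated, even in IL-2. If the antibody lifts them from a lower starting level, they might merely reach the stationary control, and I would wrongly conclude that it needs clustering to work. My most important change is therefore an untreated rocking arm.

I'll activate each donor's cells in one flask and distribute them to all four arms, keeping plate type, volume and density the same. Should the rocker need wider wells, I'll put stationary controls in those too, since spreading cells out can reduce contact without any movement.

I'll stain on distribution day and at 48 and 72 hours. I want median intensity for the whole live singlet population beside percent positive, as a cell can lose plenty of CD25 and still clear the gate. Steady counts won't tell me that activation held.

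My first calculation will be d = log2(untreated rocking / untreated stationary) for each marker and donor. I expect it to be negative. Still, the evidence is sparse and labs don't all see the same thing, so I'll check in a pilot. With no established effect size, its mean and spread must tell me whether six donors suffice. Any gap I sketch for Friday gets labeled schematic.

Next I'll take log2(treated / untreated) within the rocking plates and within the stationary plates, and compare the two donor by donor.

I also need images and a viability dye to show that rocking breaks up clusters without killing cells. If the baseline drops, I'll write that any difference in response reflects agitation, contact and activation together. Before claiming more, I'll repeat the treatment in stationary wells with LFA-1 blocked.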